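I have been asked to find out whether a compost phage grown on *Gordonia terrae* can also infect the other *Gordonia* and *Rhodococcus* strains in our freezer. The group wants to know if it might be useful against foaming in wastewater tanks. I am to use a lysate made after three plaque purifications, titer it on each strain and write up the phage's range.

The first thing I need is a de novo assembly of all the reads from the lysate I'll actually titer. If nobody has sequenced that batch, I'll send it off once, asking for enough data to put each genome past 100-fold.

I'm tempted to trust the three purifications. But a stock of soil myoviruses, on a host identified as *Paenibacillus larvae*, contained two unrelated phages after that much work. I have no idea of the odds for *Gordonia*, and plaques on *Rhodococcus* wouldn't tell me which phage made them.

I mustn't stop at the biggest contig. I'll go through all the well-covered ones and open the read alignments wherever something looks wrong. One phage genome with no mixed bases lets me name the phage, though I'll still run PCR on any handful of plaques from a new strain.

Should it be mixed, I'll try growing each member from a plaque verified to contain only that one, on a host without either, then resequence and retiter. For now, every result goes in my notebook under the lysate's number.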